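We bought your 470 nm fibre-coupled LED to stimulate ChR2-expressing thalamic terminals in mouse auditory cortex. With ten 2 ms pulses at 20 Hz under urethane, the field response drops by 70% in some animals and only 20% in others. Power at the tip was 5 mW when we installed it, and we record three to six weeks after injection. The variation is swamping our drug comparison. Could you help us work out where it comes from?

The likeliest source is ChR2 expression, which is still rising in terminals between three and six weeks. Plot depression against days since injection and cortical fluorescence, then standardise on a narrow window, such as five to six weeks.

Light delivery comes next. Measure tip power before each session, clean or replace the fibre if it has fallen from 5 mW, and keep its position fixed. Set intensity to give a half-maximal first response in each animal. A photodiode will show whether all ten pulses are equal, and if they aren't, please send us the trace.

Urethane state also changes thalamocortical depression. If the ratio drifts within an animal, sort trials by the preceding field activity.

Should variation persist, compare baseline and drug within each mouse, leaving 20 to 30 s between trains.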